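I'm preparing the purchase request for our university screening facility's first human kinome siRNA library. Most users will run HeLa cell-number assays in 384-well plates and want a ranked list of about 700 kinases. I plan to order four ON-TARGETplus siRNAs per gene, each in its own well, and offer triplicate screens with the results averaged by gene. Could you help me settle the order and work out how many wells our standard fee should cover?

Settle the format before ordering, because it changes the fee severalfold. Your design takes 8,400 sample wells per screen. Pooling each gene's four siRNAs and running duplicates takes 1,400. In HeLa kinome screens of cell number, these pools can agree with other vendors' libraries at least as well as the average of four separate wells does. Labs have had different results, so make a pilot your first purchase.

1. Order a plateful of randomly chosen genes in both formats. For a reference, buy several independent siRNAs against each of those genes from another vendor.
2. Screen both formats and the reference in duplicate. Use 1.6 pmol of total siRNA and 0.1 μl of RNAiMAX in a final 80 μl for 72 hours. That is 20 nM, or 5 nM per sequence in a pool.
3. Normalize for batch effects and convert to Z-scores. Calculate each gene's mean for the pool, the four singles and the reference.
4. Correlate each format with the reference. Bootstrap over genes to get an interval for the difference, having agreed beforehand how much loss would matter to users.
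5. Buy singles if they clearly win, and pools if the interval excludes that loss. If it settles nothing, or both correlations are near zero, add genes or reference sequences. If no pilot can be funded, buy pools.

Leave the third replicate out of the standard service. Differences between sequences outweigh technical noise, so once duplicates agree well, users gain more from new sequences. Either format delivers only candidates, and matching duplicates do not validate them.

If pools hold up, base the fee on 1,400 sample wells plus controls and a confirmation round. Retesting 40 candidates with four new siRNAs each, separately and in duplicate, adds 320 wells, so quote for 1,720 sample wells.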